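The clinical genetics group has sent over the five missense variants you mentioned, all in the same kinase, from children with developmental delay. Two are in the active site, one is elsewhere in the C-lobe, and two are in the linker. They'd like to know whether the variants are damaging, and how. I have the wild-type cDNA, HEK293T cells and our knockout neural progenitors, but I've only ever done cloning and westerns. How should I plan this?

I'd first test protein abundance and kinase activity in HEK293T cells, then ask whether each variant rescues your knockout progenitors. Most of this needs only cloning and westerns.

Ask the geneticists about inheritance and population frequency now. Biallelic variants suggest loss of function, whereas de novo heterozygous ones could also be activating or dominant negative.

- Make the five variants by site-directed mutagenesis, with a small tag, in a lentiviral vector you can also transfect. Include wild type, empty vector, a kinase-dead control and two or three likely benign variants from gnomAD. Sequence each plasmid completely.
- Transfect about 0.5 to 1 µg per well of a six-well plate and lyse after 24 to 48 hours with protease and phosphatase inhibitors. Run three independent transfections, with cotransfected GFP to check efficiency.
- Blot for the tag and an established substrate phosphosite or autophosphorylation site, normalising to the corresponding total protein. If there is no good antibody, try Phos-tag gels or an ADP-Glo assay on immunoprecipitated kinase.
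- Follow up poorly expressed variants with a cycloheximide chase, starting with 0, 2, 4 and 8 hours.
- Transduce the progenitors at near-endogenous expression and measure one robust knockout defect, such as proliferation or differentiation. Establish wild-type rescue first, and arrange training and biosafety approval for the virus work early.

The active-site variants most likely impair catalysis, and the C-lobe variant may affect folding or substrate docking. The linker variants could alter regulation, so watch for increased activity too. For any that look normal, check localisation and binding to known partners. For inactive heterozygous variants, coexpress with wild type to look for dominant interference.

Equally inactive variants can differ in ATP binding and conformation, and so lose or gain non-catalytic functions. This may not apply to your kinase, so compare their rescue and partner binding with wild type and the kinase-dead control before blaming lost catalysis alone.

Allow roughly two months for the cloning and HEK293T work, and several more for rescue. When you report back, make clear that a normal result does not prove a variant benign, especially as overexpression can hide mild defects.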